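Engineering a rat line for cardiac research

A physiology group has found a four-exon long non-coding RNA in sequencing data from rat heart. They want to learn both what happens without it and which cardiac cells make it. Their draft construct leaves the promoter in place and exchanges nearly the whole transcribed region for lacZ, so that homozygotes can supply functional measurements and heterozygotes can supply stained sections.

Choose the insertion point separately for each goal. For staining, preserve exon 1 and the first intron, and insert lacZ from exon 2 with its own start codon and Kozak consensus. Because the remaining RNA might still function, also build the fuller deletion and compare phenotypes.

One allele may not serve both purposes, since replacement from exon 1 can eliminate function yet leave lacZ silent behind an intact promoter. This precaution rests on one mouse locus, Hotair, so check each rat allele's staining against in situ hybridization in age-matched wild-type hearts.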